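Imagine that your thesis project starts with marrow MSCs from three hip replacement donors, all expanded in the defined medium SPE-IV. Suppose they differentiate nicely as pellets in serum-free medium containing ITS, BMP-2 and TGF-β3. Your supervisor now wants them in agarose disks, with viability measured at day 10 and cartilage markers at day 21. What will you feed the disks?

Most of you would reach for the pellet medium, and your cells would die. It differentiates these MSCs as aggregates, but it does not sustain them in agarose. A rehearsal with chondrocytes may not warn you, because they seem to cope there.

What you do is keep 5% SPE-IV in the medium from the moment of embedding. Viability is then good at day 10, and differentiation still occurs.

Here is the recipe. Take high-glucose DMEM and add 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Cast first-passage cells at 9 million per mL in 2% low-melting agarose, as 100 µL disks. Feed daily for three days, then every two to four days.

At day 21, expect procollagen IIB inside most of the live cells you recover, but no type II collagen out in the gel. Survival past day 10 is less certain, so assess it in undigested disks. Your pellets can stay on the old recipe, and your disks get the SPE-IV at every feed.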